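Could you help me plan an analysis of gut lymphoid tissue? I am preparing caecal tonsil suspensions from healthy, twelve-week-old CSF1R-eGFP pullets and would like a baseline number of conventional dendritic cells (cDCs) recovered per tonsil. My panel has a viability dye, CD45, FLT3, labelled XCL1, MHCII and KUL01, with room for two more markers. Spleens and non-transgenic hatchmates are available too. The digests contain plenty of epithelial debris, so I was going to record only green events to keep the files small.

Please record events regardless of green fluorescence, because cells excluded at acquisition cannot be recovered. In spleen, something like 20% of cDCs have little or no eGFP, yet their surface CSF1R equals that of the green ones. That estimate is tentative and applies to young birds of a single line. Your tissue and age may differ, so measure the share in every pullet.

First, add CD3 and Bu-1 to the panel, and run spleen beside each tonsil. These gates are established for spleen and must be revalidated in gut.

Second, trigger on scatter. Take a wide leukocyte region, then singlets, viability-dye-negative cells and CD45-positive cells. This deals with the epithelium and removes dead cells, which bind XCL1 without having XCR1.

Third, put everything remaining on a plot of FLT3 against XCL1 binding, and gate the FLT3-high XCR1-positive cluster as total cDCs. A tube stained with everything except XCL1 sets the XCR1 limit. The lower edge of the bright cluster sets the FLT3 limit. Weaker FLT3 staining includes macrophage-like and mixed cells, so leave it out, accepting that other dendritic types could lie there.

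Fourth, examine eGFP inside that gate, placing the boundary with a non-transgenic hatchmate. Keep both fractions in your total. If the spleen shows no dim minority, suspect a stray eGFP gate or threshold.

Fifth, test identity in both tissues. Nearly all FLT3-high cells should bind XCL1, and both fractions should be MHCII-high and negative for KUL01, CD3 and Bu-1. Strong MHCII by itself does not exclude macrophage-like cells. If the tonsil fails these checks, resolve that before reporting counts.

Finally, divide cDC events by live singlet events and multiply by the viable cells recovered from that digest. Make sure the cell count and the denominator cover the same cells, treating epithelium alike in both.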